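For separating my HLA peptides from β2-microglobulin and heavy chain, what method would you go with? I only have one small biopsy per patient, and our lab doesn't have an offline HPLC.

I'd use a small C18 tip or cartridge and elute the peptides with about 28% acetonitrile. Most HLA peptides come off at that strength, while heavy chain and most β2-microglobulin stay bound. It separates and desalts in one step, which keeps losses low, and it needs no HPLC.

For a small biopsy, use a StageTip with two or three C18 discs or a microspin column. Wet it with 80% acetonitrile in 0.1% TFA, then equilibrate with 0.1% TFA. Give your immunoprecipitation beads final washes without detergent, elute three times with 50 to 100 µL of 1% TFA, and load the pooled eluate slowly, avoiding any beads. Wash twice with 100 µL of 0.1% TFA, then elute twice with 50 µL of 28% acetonitrile in 0.1% TFA. Dry in a low-bind tube or the autosampler vial, and redissolve in about 10 µL of 2% acetonitrile with 0.1% formic acid.

The trade-off is that very hydrophilic peptides can wash through and some very hydrophobic ones stay behind. The latter matters most for alleles such as HLA-A*02:01. You can collect a separate 40% fraction to recover them, but it will carry more β2-microglobulin. A final 80% elution is worth keeping too, since blotting it for β2-microglobulin tells you whether the capture worked without spending any peptides.

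A hydrophilic interaction (HILIC) tip of polyhydroxyethyl aspartamide can reduce both losses, and removes detergents and polymers that C18 carries over. Load in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute with 50% acetonitrile in 0.2% acetic acid, which leaves the proteins bound. Clean samples may gain little, so compare it with C18 on a split practice eluate.

Another alternative is a 10 kDa spin filter followed by C18. It is useful if protein carryover keeps fouling your analytical column, but peptides stick to the membrane and filters can shed polymers, so it's my last choice at this scale. If you need one, prerinse it and wash the retentate once to recover more peptide.

Before using a patient sample, run the whole procedure on a cell pellet or spare tissue of similar size. Look for mostly 8- to 11-mers, peaking at nine for class I. If you see a large, late, highly charged protein peak near 11.7 kDa, that is β2-microglobulin, and you should drop the C18 elution to 25%.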